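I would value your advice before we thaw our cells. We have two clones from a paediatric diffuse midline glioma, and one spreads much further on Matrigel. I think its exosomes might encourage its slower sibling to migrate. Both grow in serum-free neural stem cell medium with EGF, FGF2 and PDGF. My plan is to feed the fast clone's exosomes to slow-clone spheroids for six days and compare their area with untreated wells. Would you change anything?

What catches my eye is that your slow clone already receives three growth factors on top of its own exosomes. It may be unable to respond further, so I would include secretion blockade and replacement immediately.

Test GW4869 at roughly 10–20 µM on that clone. Proceed with a concentration that leaves it viable for six days and demonstrably reduces vesicles per cell. Expect a third or more of secretion to persist.

Plate four arms with identical DMSO: liposomes alone, fast-clone exosomes alone, GW4869 with liposomes, and GW4869 with fast-clone exosomes. Harvest exosomes from drug-free cultures and give 10 µg/mL of protein on days 0, 2 and 4. Never withdraw the inhibitor. Photograph daily and scale each area to its initial size.

The decisive quantity is the fourth arm minus the third. A reproducible gain means the fast clone's exosomes sustain movement when its sibling's supply is curtailed. To learn whether they are special, replace them with an equal dose of slow-clone exosomes under inhibition. Measure proliferation too, because growth also enlarges the area.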